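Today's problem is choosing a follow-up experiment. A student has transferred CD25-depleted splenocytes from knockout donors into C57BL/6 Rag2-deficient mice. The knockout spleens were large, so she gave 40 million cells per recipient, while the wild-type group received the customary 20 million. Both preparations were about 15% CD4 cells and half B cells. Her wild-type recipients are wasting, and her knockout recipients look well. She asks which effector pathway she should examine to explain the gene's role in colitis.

Before choosing a pathway, she must establish that the gene has a role. She reasons that cells which fail even at double the dose must be badly defective. Yet wild-type cells can fail at that dose too.

Multiply the viable count by the CD4 fraction. Her controls received about 3 million CD4 cells, and her knockout group received about 6 million. The larger pool, helped by B cells and by CD25−Foxp3+ cells that survive depletion, can restore enough regulatory T cells to prevent colitis. Matching percentages does not control for this, and experience with purified CD4 cells gives no warning of it.

She should repeat the transfer with both genotypes at about 3 million CD4+CD25− cells, checking B cell and residual Foxp3+ numbers in each inoculum. She should also include both genotypes at the higher dose, because evidence on the threshold is thin and microbiota may move it. All colons should be scored around day 28, since weight gain can conceal severe colitis. Only a difference at matched doses justifies pathway work.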